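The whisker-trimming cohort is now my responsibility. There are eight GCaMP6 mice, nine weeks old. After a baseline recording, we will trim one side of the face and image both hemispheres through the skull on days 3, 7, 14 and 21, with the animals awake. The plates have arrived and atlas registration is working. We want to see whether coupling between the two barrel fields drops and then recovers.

What could imitate lost coupling? A flaw over either barrel field could, and so could worsening optics. That rules out urea-ethanol and detergent, whose early transparency usually declines within weeks. EDTA isn't worth adding either, as it brings no measurable increase in visible vasculature.

The bigger decision is the adhesive. Our usual cyanoacrylate and methacrylate harden on their own schedule, often leaving irreparable blind spots. With UV-cured NOA61 beneath glass, I get to inspect first and harden second.

Before surgery, I'll time the lamp on a spare drop. Then I'll clean and dry the skull and glue on a plate enclosing both hemispheres, without getting glue in the field. A ten-minute pause keeps wet glue out of the NOA61.

Next comes a small drop in the center only, because flooding the well makes the surface uneven. I'll clear its bubbles, settle a 10 mm coverslip of 0.15 mm thickness onto it, and introduce more through the side gaps with a fine tip, without smearing the glass.

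Then comes the crucial search under the microscope. Once every bubble is gone, I'll cover the eyes and illuminate at 310–330 nm for roughly two to five minutes, stopping when solid to limit heating. A cap goes on before I cement around the plate, and stays on except during imaging.

Results elsewhere are inconsistent, and slight clouding is possible after two weeks, just when I'm looking for recovery. I'll therefore run two checks at surgery and at every session. Coverage is obscured area over window area, taken from black artifacts in speckle flow maps (1/K², with K the local standard deviation divided by the mean). Clarity is the percentage of vessel pixels after Otsu thresholding a 530 nm image with rim and artifacts masked. Whenever I reject a pixel, I'll reject its counterpart across the midline too.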